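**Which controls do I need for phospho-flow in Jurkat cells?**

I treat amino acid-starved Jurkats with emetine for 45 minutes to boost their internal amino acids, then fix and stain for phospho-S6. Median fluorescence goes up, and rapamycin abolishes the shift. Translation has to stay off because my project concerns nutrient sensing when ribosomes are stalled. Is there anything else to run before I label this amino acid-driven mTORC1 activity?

Yes, you need an NPRL2 time course. This GATOR1 component helps suppress mTORC1 in starved cells, and its tagged, overexpressed form halves in roughly 15 minutes under cycloheximide. Emetine also prevents resynthesis, so your shift could reflect a disappearing inhibitor. Rapamycin would abolish that too. Whether native NPRL2 falls as fast, or drives the signal, remains uncertain.

Sample emetine and vehicle cultures at 0, 5, 10, 15 and 30 minutes. Split each sample for flow, intracellular amino acid measurement, and blots of NPRL2 and phosphorylated and total S6K. Verify the NPRL2 antibody on depleted cells, since the protein is hard to detect. Don't substitute NPRL3, which stays stable.

Regress the natural log of loading-normalized NPRL2 on time, and divide −0.693 by the slope for your own half-life.

Above all, look for a time when amino acids and phosphorylation are up but NPRL2 has not fallen, and fix your cells then. Even there, other unstable inhibitors such as REDD1 may contribute. If no such time exists, label the shift a response to translation inhibition.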